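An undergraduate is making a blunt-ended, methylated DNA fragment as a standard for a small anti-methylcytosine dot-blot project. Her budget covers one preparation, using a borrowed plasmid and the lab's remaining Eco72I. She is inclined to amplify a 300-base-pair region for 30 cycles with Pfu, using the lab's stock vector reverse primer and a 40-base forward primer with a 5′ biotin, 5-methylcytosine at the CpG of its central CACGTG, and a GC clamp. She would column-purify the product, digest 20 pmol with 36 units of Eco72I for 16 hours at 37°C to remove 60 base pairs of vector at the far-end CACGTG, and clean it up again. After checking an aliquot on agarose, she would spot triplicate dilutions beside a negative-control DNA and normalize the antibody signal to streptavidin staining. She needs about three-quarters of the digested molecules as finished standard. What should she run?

The methyl group enters only through the forward primer. Pfu copies the opposite strand with ordinary cytosine, so the CACGTG that must survive digestion will be hemimethylated. CpG methylation inhibits Eco72I, but a mark on one strand may only slow cutting, and protection over 16 hours is uncertain.

Any molecule cut there splits at CAC/GTG, releasing about 20 base pairs that carry both the biotin and the methylcytosine. That piece would mostly pass through the second column, leaving an unlabelled fragment of about 220 base pairs that is easily mistaken for the intended 240 on agarose. Streptavidin normalization would also hide the loss, because both labels disappear together. The ratio could look correct while the yield fell well below three-quarters.

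Shortening the digest is an unreliable remedy. Although 20 pmol is only about 4 µg, such a short fragment carries many sites per microgram, so the enzyme excess is smaller than it appears. A gentler reaction could leave vector attached, and there is little material for finding a window between the two cutting rates. Other concerns are weaker. Pfu leaves blunt ends and copies through methylcytosine, and one methylated strand can be detected once the DNA is denatured for spotting. Leftover forward primer carries both labels, but a column with a suitable size cutoff should remove most of it.

She should replace the stock reverse primer with an inexpensive, unmodified one whose 5′ end lies at the intended far-end cut, and omit the digest. Pfu will then produce the blunt, labelled 240-base-pair standard directly, ready for column purification, the agarose check and the planned triplicate blots.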